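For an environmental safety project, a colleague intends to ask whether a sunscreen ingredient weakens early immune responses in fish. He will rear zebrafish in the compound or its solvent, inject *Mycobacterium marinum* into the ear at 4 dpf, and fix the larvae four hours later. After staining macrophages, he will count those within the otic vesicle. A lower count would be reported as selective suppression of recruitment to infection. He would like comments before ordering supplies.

The counting region is the most important thing to revise. In larvae infected at 4 dpf, macrophages assemble around the vesicle during the hours he plans to sample. His count would omit them, so it could not distinguish fewer cells arriving from fewer cells entering. It could also overlook a real loss of recruitment outside the wall.

He should first collect confocal stacks that include the surrounding tissue in unexposed wild types, both infected and mock-injected. If a live reporter is available, filming between one and five hours will show where cells accumulate.

Where many recruits lie outside, he can try recording an interior count and a surrounding band count, then adding the two. This approach has not been validated. The band should span the area in which infected fish exceed mocks and be fixed before exposures are compared. The conclusion should then hold with narrower and wider bands. Both compound and solvent groups need their own mocks, since exposure might alter resident cells or the reaction to the needle.

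If the exposure schedule allows, he can keep his original outline by injecting at 3 dpf and fixing four hours later. Interior counts work at that age. The evidence for poorer entry a day later is only qualitative, so there is no factor for converting counts between ages.

The word "selective" needs separate support. He should compare macrophage numbers and responses to an unrelated attractant such as leukotriene B4. Normal results would still leave a wound defect possible, and injury assays can disagree. He should therefore also amputate the tail fins of uninfected exposed and control larvae at 3 dpf and count recruits after four hours.

I recommend proceeding once the wider imaging, mocks and specificity controls are added, with the report limited to the stimuli he tests.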